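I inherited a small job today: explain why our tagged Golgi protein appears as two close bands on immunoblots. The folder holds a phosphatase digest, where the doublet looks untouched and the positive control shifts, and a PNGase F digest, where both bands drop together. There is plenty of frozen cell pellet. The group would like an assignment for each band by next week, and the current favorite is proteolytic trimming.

A quick write-up would say "not phosphorylation," and that could discard the right answer. All I know is that phosphatase did not move the protein while it carried N-glycans. The sugars could be hiding a small shift, or the phosphate could be inaccessible until the protein is unfolded or deglycosylated. The control only tells me that the enzyme works. What the folder lacks is phosphatase applied after glycan removal.

I'll make one lysate with protease inhibitors and no phosphatase inhibitors, denature it, and add nonionic detergent so that the SDS won't disable the enzymes. Then I'll divide it into mock, phosphatase only, PNGase F only, and both. PNGase F goes in first, followed by phosphatase with its cofactors. Every tube gets the same buffers, temperatures, and times. If the protein is also secreted, I'll make a matching set from conditioned medium.

I need adjacent lanes on a gel that separates the smaller, deglycosylated forms well. I'll measure the spacing within the doublet, above all in PNGase F only versus both. Any other pair gets its own verdict.

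If PNGase F closes the gap unaided, the cause is N-glycans, although the old blot argues against that. If closure takes phosphatase, with or without PNGase F, I'll call it probable phosphorylation. If two bands outlast a complete double digest, trimming moves up my list alongside O-glycosylation and alternative initiation, with resistant phosphate still possible.

Could a single band fool me? It could if one form simply degraded. I'll check that it holds about the signal of both and that inactivated phosphatase fails to produce it. Phos-tag on deglycosylated material would be my confirmation.

Support for this behavior is limited, so I can't predict the outcome, and my answer will apply only to the tagged construct. For now, I'm recording phosphorylation as unresolved.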